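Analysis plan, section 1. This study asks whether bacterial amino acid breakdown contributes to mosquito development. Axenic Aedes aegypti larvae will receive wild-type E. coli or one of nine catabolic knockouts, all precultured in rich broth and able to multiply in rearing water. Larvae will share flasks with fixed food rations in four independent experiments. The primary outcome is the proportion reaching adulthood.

The primary comparison will use every strain inoculated at 10³ CFU/mL, since 10⁸ can conceal substantial defects, probably by feeding the larvae. Because no optimal dose is established, a pilot will verify reliable wild-type development. Adulthood will be analyzed by binomial mixed model, with experiment and flask as random effects. CFU in water and washed larvae will guide interpretation: deficits with normal counts will proceed to complementation, and deficits with low counts to intermediate doses. A 10⁸ arm will assess rescue only, and normal development there will not establish that a pathway is dispensable.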